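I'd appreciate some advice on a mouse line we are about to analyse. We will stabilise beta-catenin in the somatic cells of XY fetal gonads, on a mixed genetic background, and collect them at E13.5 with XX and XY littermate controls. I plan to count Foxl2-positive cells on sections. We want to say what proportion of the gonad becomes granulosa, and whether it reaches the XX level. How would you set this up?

Add a small check before committing to Foxl2 alone. In XY Znrf3-null gonads on C57BL/6J, Pax8-expressing supporting-like cells expand and make more Foxl2, so they can be mistaken for granulosa cells. That expansion isn't established in your line, but raised WNT signalling is its likely cause, and your model activates the same pathway.

1. Run Foxl2/Pax8/Sox9 RNAscope on a few mutant gonads and a few from each control group.
2. Confirm that low Pax8 signal is distinguishable from the negative control. In both Znrf3 mutants and normal ovaries, the most granulosa-like supporting-like cells have the least Pax8, so a bright-only cutoff would miss them.
3. In each genotype, work out what share of your prospective granulosa cells carry Pax8. Treat these as uncertain in identity, because Pax8 also occurs in other cell types, and label your stained counts as marker-defined.

If that share is too small to affect whether the mutant reaches the XX level, go ahead with your Foxl2 count. If it is large enough, start by co-staining all the gonads and comparing the Pax8-positive and Pax8-negative Foxl2 populations separately.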